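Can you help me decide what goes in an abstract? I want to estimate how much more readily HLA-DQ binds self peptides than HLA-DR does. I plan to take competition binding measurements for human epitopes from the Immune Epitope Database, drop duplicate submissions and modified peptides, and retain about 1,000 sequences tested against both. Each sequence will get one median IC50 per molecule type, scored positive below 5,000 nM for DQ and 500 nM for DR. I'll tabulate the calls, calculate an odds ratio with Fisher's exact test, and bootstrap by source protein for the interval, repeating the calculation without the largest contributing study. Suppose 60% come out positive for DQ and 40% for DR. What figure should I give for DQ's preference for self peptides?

I can get a number easily: 60/40 divided by 40/60 gives an odds ratio of 2.25. But I need to ask what a positive call means. The 500 nM convention came from class I binding work, and class II conventions were built largely around DR. Carrying cutoffs across molecules assumes that IC50 values share a scale, yet competition IC50 depends on the probe peptide, receptor concentration and assay conditions, which differ between DQ and DR.

Here DQ also gets a tenfold easier cutoff. Could that explain the whole gap? If both had identical IC50 distributions, I would need only 20% of peptides to fall between 500 and 5,000 nM, which is entirely plausible. DQ could even bind more weakly and still score higher. Bootstrapping and dropping the largest study would preserve that bias.

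I also see no comparison with non-self peptides. Even a real DQ advantage could apply to peptides generally.

So I would give no figure for DQ's preference for self, and would keep 2.25 out of the abstract. The data support only that 60% met a 5,000 nM DQ cutoff and 40% met a 500 nM DR cutoff. I would first compare the paired IC50 distributions and apply each cutoff to both molecules, using McNemar's test because the sequences are shared. That still leaves the assay differences, so to claim a preference I would compare self with matched non-self peptides within each allele and assay, then test whether that contrast is larger for DQ.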